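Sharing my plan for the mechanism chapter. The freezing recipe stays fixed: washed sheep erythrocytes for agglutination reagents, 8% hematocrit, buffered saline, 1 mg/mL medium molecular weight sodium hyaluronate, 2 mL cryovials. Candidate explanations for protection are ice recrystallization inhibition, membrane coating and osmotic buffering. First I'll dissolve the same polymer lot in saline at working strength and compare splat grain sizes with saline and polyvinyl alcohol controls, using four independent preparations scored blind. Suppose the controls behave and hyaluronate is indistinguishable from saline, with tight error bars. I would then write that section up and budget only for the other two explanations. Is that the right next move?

The natural expectation is that a flexible polyanion at 1 mg/mL will do little to ice in saline, and that a clean negative closes the matter. Salt keeps liquid between the grains, the polymer lot is matched, and blind scoring with working controls makes a technical miss unlikely. I would believe the result for that solution.

Could hyaluronate nevertheless slow recrystallization in the vial? The ingredient missing from the splat is the cells. An 8% hematocrit sounds dilute, but ice excludes both cells and solutes. At around minus 8 °C, isotonic saline concentrates roughly fourteenfold, leaving only about 7% of the original liquid. Even after shrinking, the erythrocytes could occupy around a third of the unfrozen space, surrounded by hyaluronate at about 14 mg/mL.

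The polymer concentrates in the cell-free splat too, so that effect is already covered. What remains untested is its interaction with crowded cells. Hyaluronate could promote their aggregation or stiffen the packed suspension enough to hinder grain boundary movement, even though it does nothing alone. Sheep erythrocytes aggregate poorly under ordinary conditions, which tempers my suspicion, but here the ice forces them together. Any membrane coating could also change how they interact with ice, so the candidate explanations may overlap.

I can't say that this interaction is more likely than not, but cells make up too much of the unfrozen phase for me to assume they are bystanders. The proposed negative would support only the statement that hyaluronate has no detectable activity by itself in saline.

I would therefore hold off on dropping the ice explanation and add one splat comparison, using 8% erythrocytes in the actual buffered saline with and without hyaluronate. If those grain sizes also match, write up the section and budget for the other two mechanisms.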